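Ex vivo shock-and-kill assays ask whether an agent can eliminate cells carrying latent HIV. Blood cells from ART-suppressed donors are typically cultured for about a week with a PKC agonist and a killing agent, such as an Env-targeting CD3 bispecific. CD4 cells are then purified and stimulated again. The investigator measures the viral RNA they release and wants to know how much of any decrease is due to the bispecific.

The agonist alone can weaken the second response. Comparison with untreated cells therefore risks overstating killing. A matched control bispecific removes that bias, but leaves a null result ambiguous, because the agonist may have left little response to remove.

Give every donor four replicated arms: vehicle (V), agonist alone (A), agonist with control bispecific (C), and agonist with active bispecific (T). Match bispecific concentrations and maintain antiretrovirals. After seven days, re-stimulate equal numbers of viable CD4 cells from each arm for three days.

Examine A/V first, flagging drops beyond replicate variation by a rule fixed before viewing T. Check that C/A is near one and that C leaves room above the quantification limit. Then calculate 100 × (1 − T/C) from medians and apply a rank test to the replicates. A null result in a flagged donor is inconclusive.

Present all donors, pooled and grouped, and recruit extra. If half cannot show an effect, pooling roughly halves the mean log reduction. Evidence that flags predict non-response is thin, so exclude nobody on that basis. Lower RNA alone does not prove cell death.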